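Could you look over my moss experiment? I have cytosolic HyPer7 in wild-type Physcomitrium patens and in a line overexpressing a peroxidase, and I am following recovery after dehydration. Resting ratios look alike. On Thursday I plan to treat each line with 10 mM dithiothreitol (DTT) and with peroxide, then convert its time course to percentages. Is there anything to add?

Add mock treatments for each line and hydration state, read alongside DTT at three minutes. DTT can oxidise HyPer7 in peroxidase-overexpressing tissue, so your line's own zero could make it look falsely reduced. The evidence comes from Nicotiana leaves, so check this in moss. Wherever DTT fails to lower the ratio, use cytosol-targeted ascorbate peroxidase without DTT, verified against controls lacking it. Failing that, apply identically imaged wild-type endpoints to both lines and label the scale wild-type-referenced. If their peroxide maxima also differ, report ratios relative to wild-type mock.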